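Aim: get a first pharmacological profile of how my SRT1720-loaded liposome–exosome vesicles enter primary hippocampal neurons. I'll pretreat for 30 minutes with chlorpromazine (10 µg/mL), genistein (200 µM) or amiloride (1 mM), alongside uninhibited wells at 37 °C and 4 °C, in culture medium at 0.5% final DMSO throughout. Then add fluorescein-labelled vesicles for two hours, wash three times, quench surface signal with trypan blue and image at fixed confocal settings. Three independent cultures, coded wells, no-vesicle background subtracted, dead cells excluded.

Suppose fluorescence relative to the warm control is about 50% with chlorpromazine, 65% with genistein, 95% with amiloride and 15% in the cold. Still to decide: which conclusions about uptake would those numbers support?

The cold removes about 85% of the signal. With surface fluorescence quenched and dead cells excluded, most of the warm signal should therefore represent active internalisation, with little left for residual sticking or passive entry.

Could DMSO be producing the decreases by disturbing membranes? It would have to differ between inhibited and uninhibited wells, and all contain 0.5%, so any solvent effect is already in the 100% reference. That concentration is also well below those that permeabilise membranes, and exposure lasts only 2.5 hours. The differences belong to the inhibitors.

Chlorpromazine gives the largest drug effect, a 50% fall, pointing to clathrin-mediated endocytosis. Genistein gives a 35% fall, pointing to a tyrosine kinase-dependent route, usually described as caveolar or raft-associated. The 5% fall with amiloride is probably within variation between cultures. Although 50 and 35 happen to sum to the cold-sensitive 85, I can't treat them as separate shares, because the drugs overlap in action and routes can compensate for each other. I'll plot each culture against its own warm control to show the spread.

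As a first pharmacological profile, these numbers would support mainly energy-dependent endocytosis of the vesicles, with a major clathrin-type component, a smaller genistein-sensitive, raft-type component and no appreciable contribution from macropinocytosis over two hours.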